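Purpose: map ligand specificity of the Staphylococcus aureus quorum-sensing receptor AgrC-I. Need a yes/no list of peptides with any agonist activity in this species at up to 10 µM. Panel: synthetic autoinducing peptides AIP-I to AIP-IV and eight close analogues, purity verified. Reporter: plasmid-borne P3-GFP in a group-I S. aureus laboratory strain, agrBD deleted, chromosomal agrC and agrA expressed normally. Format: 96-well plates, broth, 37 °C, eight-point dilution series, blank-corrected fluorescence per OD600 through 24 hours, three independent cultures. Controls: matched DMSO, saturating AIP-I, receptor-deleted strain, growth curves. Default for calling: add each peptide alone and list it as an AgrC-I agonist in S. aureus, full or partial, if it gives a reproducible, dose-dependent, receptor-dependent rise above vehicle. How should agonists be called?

Let's see what could make a peptide added alone give the wrong answer. The obvious trouble would be the strain's own AIP, which could saturate the reporter or make a partial agonist look like an inhibitor. But agrBD is deleted, so there's no endogenous ligand, and a small response can't snowball through new AIP production.

Does that deletion leave the cells unable to respond? You still have agrC and agrA expressed normally, and saturating AIP-I will show that the pathway works. Activation can raise AgrC and AgrA levels through P2, which may make a partial agonist look full. That would matter for ranking efficacy, but both count as yes on your list.

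What about missing a very weak agonist? An overexpressed or sensitized receptor might reveal more, but you're asking about activity in S. aureus, and this is the native receptor at normal levels in its own membrane. Reading through 24 hours should also catch slow responses, or early ones that fade as the thiolactone hydrolyses. I'd expect some peptides, such as AIP-II and AIP-III, to bind without activating. Competition against AIP-I would distinguish those from inert peptides, but they'd be a no either way.

Then there are false positives. Purity is verified, DMSO is matched, and the receptor-deleted strain covers peptide fluorescence and AgrC-independent effects on P3. Growth inhibition could inflate fluorescence per OD, but your growth curves would expose that. A stray high well won't produce dose dependence across three independent cultures.

So I'd keep your default. Add each peptide alone, call it an agonist if it gives a reproducible, dose-dependent, receptor-dependent rise above vehicle, and list the rest as showing no detectable agonist activity up to 10 µM.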